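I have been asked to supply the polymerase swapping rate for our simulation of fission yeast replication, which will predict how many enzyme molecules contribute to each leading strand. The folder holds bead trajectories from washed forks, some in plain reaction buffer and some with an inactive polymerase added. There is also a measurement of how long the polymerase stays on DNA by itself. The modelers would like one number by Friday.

I can't use the solo lifetime, because the helicase may retain the polymerase much longer. The inactive protein could also steady that helicase, offsetting any runs it cuts short. So I need another set of traces, with active enzyme at the same concentration.

If uninterrupted runs are shorter with inactive than active enzyme, I have evidence for swapping. If both exceed buffer equally, stabilization is likelier, and I'll give only an upper limit for displacement at that concentration. I'll have the modelers treat refilling after spontaneous departure separately, since it cannot shorten washed runs.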